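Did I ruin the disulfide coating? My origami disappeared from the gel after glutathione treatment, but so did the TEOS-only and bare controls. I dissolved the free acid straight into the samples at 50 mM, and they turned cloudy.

Probably not. Glutathione free acid at 50 mM can overwhelm folding buffer and drop the pH to around 3, precipitating the origami, which explains why the controls vanished too. Spot some leftover sample on pH paper to confirm.

Start again with fresh aliquots, since acid damages DNA. Make a fresh 100 mM glutathione stock, adjust it to pH 7.5 with NaOH, and dilute to 5 to 10 mM, keeping your usual magnesium concentration. Incubate all three sample types with and without it at 37°C, sampling at about 2, 24 and 48 hours.

The bare band should now survive. Judge shell breakdown by TEM or restored DNase sensitivity, since coated origami can stay in the well, and wash out the glutathione first because it can inhibit DNase.

If the disulfide shell won't open, any TEOS in it may have formed an uncleavable network. This varies between labs, so check against a TEOS-free coating, grown longer with more disulfide silane.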